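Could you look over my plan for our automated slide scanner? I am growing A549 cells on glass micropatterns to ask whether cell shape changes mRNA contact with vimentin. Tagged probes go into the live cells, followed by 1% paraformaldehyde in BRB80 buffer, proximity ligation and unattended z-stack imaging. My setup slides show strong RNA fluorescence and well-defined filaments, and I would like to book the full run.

Each spot your scanner counts needs antibody binding and ligation on fixed material. Your probes hybridize beforehand, so let vimentin decide the fixation. Use cold methanol for 10 minutes, then acetone for 2. Expect more spots than with 1% paraformaldehyde, even in BRB80, and no detectable drop in probe signal.

Filament staining can look equally good either way. Because support comes from few conditions, pilot both treatments twice before booking, comparing ligation spots per probe volume in about 30 cells each. Include untagged-probe and depolymerized-vimentin controls, and check that probe volume holds.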